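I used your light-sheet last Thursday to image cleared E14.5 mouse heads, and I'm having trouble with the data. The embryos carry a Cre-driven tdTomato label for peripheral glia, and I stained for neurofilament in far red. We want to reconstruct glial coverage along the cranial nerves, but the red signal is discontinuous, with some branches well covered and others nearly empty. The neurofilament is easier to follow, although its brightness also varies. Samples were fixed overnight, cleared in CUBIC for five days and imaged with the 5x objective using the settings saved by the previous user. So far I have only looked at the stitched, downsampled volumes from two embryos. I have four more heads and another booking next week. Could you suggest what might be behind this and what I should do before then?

My best bet is incomplete Cre recombination, especially with an inducible driver, but the variable neurofilament means uneven clearing or illumination could be contributing. Start by opening the raw, full-resolution tiles and comparing covered and empty branches at similar depths.

If the red is continuous there, downsampling or stitching is responsible, and you only need to reprocess. If both channels fade with depth or in stripes, the problem is optical, and red usually suffers more than far red. If bright red cells sit beside bare, sharply imaged axons, suspect labeling. Uniformly faint red suggests tdTomato loss during clearing or unsuitable settings.

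Before your booking, I'd cryosection one head, ideally uncleared, and stain for Sox10, RFP and neurofilament. Sox10-positive cells lacking RFP indicate incomplete recombination, so you would need a glial antibody or another driver to measure coverage. If anti-RFP fills the gaps, boost the remaining heads with it, allowing at least a week. If Sox10 cells are absent too, the gaps may be real, particularly at growing tips.

Meanwhile, equilibrate one cleared head in fresh index-matching solution for two days. At the microscope, replace the inherited settings: check the 561 nm excitation and filter, align the sheet for each channel, and use both illumination sides if available. Save the other two heads until that one looks right.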